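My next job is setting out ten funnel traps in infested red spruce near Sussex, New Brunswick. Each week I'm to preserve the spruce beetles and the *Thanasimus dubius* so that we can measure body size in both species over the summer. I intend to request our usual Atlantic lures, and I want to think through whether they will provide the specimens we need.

If spruce beetles were my only target, I'd change baits. In infested New Brunswick stands, MCOL, seudenol and spruce terpenes catch several times as many as the Atlantic lure does. But I also need *T. dubius*, and that blend brings in under a fifth as many of these predators. The Atlantic lure, which contains frontalin, draws both of the insects I have to measure, so its predator catch is useful to me. I'll request it as planned, fit it to all ten traps and sort both species weekly.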